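A virologist would naturally assume that a brighter reporter makes a better assay. Yet I read that giving target cells extra viral replication proteins, which boosts the signal from virus-like particles, can hide inhibition by defective genomes. The supplement probably relieves competition, though it might instead amplify unequal inputs to one plateau.

What I take from this is that conditions chosen to guarantee a response can erase the difference being sought. That bears on my next job.

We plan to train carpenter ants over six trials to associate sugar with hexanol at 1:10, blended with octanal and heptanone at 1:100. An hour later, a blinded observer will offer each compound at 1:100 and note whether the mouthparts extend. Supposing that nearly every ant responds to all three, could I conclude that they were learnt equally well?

My test is also generous, and its output can go no higher than yes. Memory strength is my equivalent of the delivered reporter genome, and concentrated odour is my supplement. The resemblance is only in the logic, as I have no reason to invoke competition. Still, a weak memory could earn the same score as a strong one, and I would miss a dominant compound. I could conclude only that each suffices at 1:100.

The virologist can omit the supplement, whereas I can only weaken the odour. In honeybees, training-level tests can mask unequal learning even with concentrations matched, and differences emerge tenfold below the weakest training level. Whether ants do likewise needs checking. I will test all three at 1:1000 before the stronger dilutions, going lower if they still match the blend. I will also train separate ants at the lowest dilution, to make sure that each compound can be learnt and discriminated there.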